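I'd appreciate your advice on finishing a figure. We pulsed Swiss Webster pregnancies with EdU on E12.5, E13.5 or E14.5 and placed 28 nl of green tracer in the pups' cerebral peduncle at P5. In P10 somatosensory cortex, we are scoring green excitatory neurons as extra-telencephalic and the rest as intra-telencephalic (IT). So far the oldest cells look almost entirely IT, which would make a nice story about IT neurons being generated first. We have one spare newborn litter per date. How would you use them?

Use them to retest that order, because your scoring may have reversed it. Your injection reaches mainly E13.5-born neurons. The E12.5 cells it misses are also non-callosal, so lacking green does not make them IT.

When the spare pups reach P5, saturate the corpus callosum itself with 0.5% red fluorescent cholera toxin B, about 460 nl at each of two sites. Do not delay, since many IT neurons later prune those axons. At P10, confirm widespread upper-layer labeling contralaterally, then replot IT there as red EdU-positive excitatory neurons over all EdU-positive excitatory neurons, by layer and date.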